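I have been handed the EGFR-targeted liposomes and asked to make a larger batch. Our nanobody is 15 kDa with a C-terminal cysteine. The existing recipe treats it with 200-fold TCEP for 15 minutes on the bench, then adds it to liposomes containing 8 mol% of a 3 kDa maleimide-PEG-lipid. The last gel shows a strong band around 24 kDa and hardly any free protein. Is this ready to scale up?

One anchor should give me 18 kDa, but (24 − 15) / 3 suggests three. TCEP has probably opened the internal disulfide despite its burial, supplying two extra thiols. Losing the free protein band would never warn me of that.

Before scaling up, I will reduce for 5 minutes at room temperature, or 15 on ice, desalt immediately, and use 4 mol% maleimide-PEG-lipid plus 4 mol% methoxy-PEG-lipid. Running undialyzed product beside the old recipe, I want mostly 18 kDa conjugate with little free protein. My count remains an inference without mass spectrometry.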